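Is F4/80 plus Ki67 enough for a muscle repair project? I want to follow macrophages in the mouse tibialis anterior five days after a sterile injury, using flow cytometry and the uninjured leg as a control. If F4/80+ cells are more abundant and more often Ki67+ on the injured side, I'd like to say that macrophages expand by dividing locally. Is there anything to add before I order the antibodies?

Add more identity markers, because abundant cells and dividing cells can share a marker without being the same cells. In brown fat of young adult male C57BL/6J mice after four days at 6 °C, new macrophages accumulate, yet immune proliferation transcripts are mainly in dendritic cells, including monocyte-derived ones expressing Adgre1, the F4/80 gene. That pattern isn't established in muscle, so check which cells cycle in yours.

Single-cell RNA sequencing is a workable approach. Separate dendritic clusters (Cd209a, or high Irf8 with Naaa) from macrophages (Folr2 and Mrc1, or Trem2 and Gpnmb), then overlay Adgre1, Birc5 and Mki67.

By flow, try CD64+ MerTK+ CD209a− as a provisional macrophage subset and adapt it as needed. Compare its Ki67+ fraction with that of all F4/80+ cells in the same sample. A much lower fraction means other cells are inflating your overall figure.

Your current panel supports counts and cycling of "F4/80+ myeloid cells", without explaining macrophage expansion. For the claim you want, order the larger panel.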